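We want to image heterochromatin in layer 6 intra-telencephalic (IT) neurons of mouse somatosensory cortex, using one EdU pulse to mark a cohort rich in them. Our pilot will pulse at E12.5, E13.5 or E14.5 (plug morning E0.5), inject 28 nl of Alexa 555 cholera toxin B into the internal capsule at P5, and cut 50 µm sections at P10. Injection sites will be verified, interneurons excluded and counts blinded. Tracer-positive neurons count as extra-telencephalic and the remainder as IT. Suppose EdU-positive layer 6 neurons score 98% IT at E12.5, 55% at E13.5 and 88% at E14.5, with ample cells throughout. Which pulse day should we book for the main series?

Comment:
On the numbers, E12.5 wins, but we are calling a neuron IT because it failed to take up tracer. That works if every layer 6 neuron either stays within the telencephalon as an ordinary IT cell or has an axon available for labeling at our injection site. We need to ask whether that holds equally for all three cohorts.

A 28 nl injection will miss some descending fibers, even when correctly placed, so all our IT percentages are upper estimates. Still, labeling 45% of the E13.5 cohort shows that the tracer works, and with comparable injections, random misses would not produce such a deep dip on the middle day. Five days is ample for transport, and corticothalamic axons have passed through the capsule well before P5. EdU dilution could hide cells born several divisions after the pulse, but that mainly sharpens each cohort rather than reversing their order.

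What we cannot dismiss is the identity of the earliest cells. An E12.5 pulse catches many subplate neurons, which persist at P10 as layer 6b, directly beneath 6a and easily counted with it. They are largely excitatory, so excluding interneurons leaves them in, and many project locally or would otherwise escape a small capsule injection. They would score as IT while being a developmentally distinct population, some of it destined to die, which is particularly awkward for measuring chromatin condensation. Corticothalamic production is also underway around then, making an almost pure conventional IT cohort hard to believe. By contrast, the rise from 55% to 88% fits corticothalamic production tailing off while later-born IT neurons continue to settle in layer 6.

We will book E14.5, fairly confident that it gives the richest supply of the cells we mean, although the true fraction may be below 88%. Our one precaution is to stain spare pilot sections for CTGF and Satb2, checking that the E14.5 tracer-negative cells lie above the subplate band and carry the expected IT marker.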